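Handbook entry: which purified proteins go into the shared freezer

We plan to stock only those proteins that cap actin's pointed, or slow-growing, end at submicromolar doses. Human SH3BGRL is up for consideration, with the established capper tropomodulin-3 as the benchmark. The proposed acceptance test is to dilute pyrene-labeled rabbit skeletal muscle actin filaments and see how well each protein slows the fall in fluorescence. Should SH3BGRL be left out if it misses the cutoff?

A dilution test is customary, but it measures only protection against subunit loss. On purified skeletal muscle actin, SH3BGRL inhibits growth at doses roughly two orders of magnitude lower, whereas tropomodulin-3 needs similar doses for both jobs.

1. Find the dilution midpoint, the dose giving half-maximal inhibition, to set your test range.
2. Make seeds from 0.8 µM filamentous actin and 8 nM capping protein, so that barbed ends cannot grow.
3. Incubate with SH3BGRL for final doses of zero, 1/100, 1/10 and 1 times that midpoint. The low doses expose overlooked activity. Run 0.2 µM tropomodulin-3 separately to show that inhibition is detectable.
4. Add 2 µM monomers (8% pyrene-labeled) in polymerization buffer. Take the initial fluorescence slope, which reports growth.
5. If low doses inhibit strongly, titrate both proteins in both assays, normalizing to reactions without test protein. Record each midpoint under its assay's name, since it is unsettled which better reflects affinity.

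Stock SH3BGRL as a growth blocker if its growth midpoint meets the cutoff.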